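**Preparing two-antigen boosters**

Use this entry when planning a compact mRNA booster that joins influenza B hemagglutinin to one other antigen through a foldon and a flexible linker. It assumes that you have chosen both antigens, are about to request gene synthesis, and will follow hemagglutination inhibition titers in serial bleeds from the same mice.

1. Place B hemagglutinin immediately after the signal peptide. An antigen ahead of it can cut mouse B titers, even with foldons and long linkers. This is known for one Victoria strain and is cheap to guard against in others.
2. Put the partner at the C-terminus, so that B stays in front. If it may also need a free N-terminus, give it its own mRNA.
3. Assay both responses after any redesign, because losses in fusion chains can extend beyond B. Approve the booster only when both meet your preset criteria.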